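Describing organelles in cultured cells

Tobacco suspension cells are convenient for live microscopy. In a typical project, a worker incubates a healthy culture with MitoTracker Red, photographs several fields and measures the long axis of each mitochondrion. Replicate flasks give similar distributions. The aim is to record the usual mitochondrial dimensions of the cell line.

Measure these dimensions in unstained cells stably expressing a mitochondrial fluorescent protein. MitoTracker Red can exaggerate length in Arabidopsis, and replicate flasks cannot expose an error they all share. Evidence is slim and may not extend to tobacco, so check directly. Divide reporter cultures between dye and otherwise identical mock treatment, then measure both through the reporter channel. Average the culture medians and calculate percentage bias as 100 × (stained / mock − 1). Trust the stain only if the confidence interval excludes any difference that matters and its outlines match the reporter's.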